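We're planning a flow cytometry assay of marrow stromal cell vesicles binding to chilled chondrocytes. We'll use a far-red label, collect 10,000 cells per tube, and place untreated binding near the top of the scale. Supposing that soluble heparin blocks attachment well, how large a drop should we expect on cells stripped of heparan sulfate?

You're forecasting the loss of a molecule from the action of a blocker. When a blocker reaches several contributors, its effect pools them, and can conceal what any one does. Clodronate liposomes meant for a mouse's abdominal macrophages, for instance, also destroy those in the liver, so the outcome can't simply be pinned on the abdomen.

Heparin has a wider range of partners than heparan sulfate, and may aggregate vesicles too. Your drop could therefore be small or even reversed, and a rise would run off your scale.

Such reversals can happen with fibroblast vesicles on fibroblasts. Heparin inhibits, yet heparan sulfate acts as a barrier, and removing it from either side gives about two to two and a half times the binding. Other labs' results vary, and your pairing needs its own test.

Run a heparinase-digested pilot first, confirming removal by antibody staining. Lower the detector gain until everything from a tenth to five times the mock signal reads linearly, then analyze paired digested-to-mock log ratios with a two-sided test.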